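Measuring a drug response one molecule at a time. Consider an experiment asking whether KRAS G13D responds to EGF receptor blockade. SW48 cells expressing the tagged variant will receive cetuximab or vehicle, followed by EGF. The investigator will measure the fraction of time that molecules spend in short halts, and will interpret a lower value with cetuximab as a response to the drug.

Halts arise as diffusing KRAS briefly engages membrane partners, and for wild-type and oncogenic forms they broadly follow activation. Trouble comes when dominant-negative S17N supplies the baseline. Although inactive, it halts more than those forms in stimulated SW48 cells, with enough disagreement between laboratories that its users should check it locally. This design compares oncogenic G13D with itself, so vehicle is the right reference. Match expression and time after EGF, compare the per-cell fractions, and read a decrease as a response to cetuximab.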